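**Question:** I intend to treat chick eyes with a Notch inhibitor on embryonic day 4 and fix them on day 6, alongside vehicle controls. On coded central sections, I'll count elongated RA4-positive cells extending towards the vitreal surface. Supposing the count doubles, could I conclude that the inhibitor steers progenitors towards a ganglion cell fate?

**Best answer:** Your claim concerns one lineage, and a single antigen is its only witness. Developing lineages often share antigens, so a count named after one can quietly include several. For example, the surface profile that isolates glial progenitors from spinal cord yields mostly neurons in embryonic rat dorsal forebrain.

Here the additional cells would be future amacrine, horizontal, bipolar and photoreceptor cells. Making more neurons of every kind could double your count without favouring ganglion cells at all, so the conclusion wouldn't follow.

All those precursors pass through a phase of expressing the RA4 antigen and neurofilament-M. Your shape criterion won't help, because amacrine and horizontal precursors travel vitreally too. Instead, stage-match the embryos and count cells positive for Islet1 (or Hu C/D) and negative for Prox1, across the full retinal thickness. By day 6, the earliest cholinergic amacrine cells also have Islet1 without Prox1, and your inhibitor may bring them forward. Exclude choline acetyltransferase-positive cells in both groups, or cross-check with Brn3a.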